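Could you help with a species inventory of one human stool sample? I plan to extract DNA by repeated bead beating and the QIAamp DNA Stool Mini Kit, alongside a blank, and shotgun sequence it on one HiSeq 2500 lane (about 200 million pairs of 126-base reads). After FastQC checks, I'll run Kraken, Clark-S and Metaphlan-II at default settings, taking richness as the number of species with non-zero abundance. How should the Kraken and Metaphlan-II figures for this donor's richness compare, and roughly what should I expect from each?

Let's start with where these classifiers are easiest to validate: simulated reads and mock communities, whose members have reference genomes and where misassigning one read in ten thousand hardly matters. Counting every non-zero species silently requires much more, namely that the organisms are in the database and that almost no read lands on the wrong one. Stool offers neither. It contains unreferenced species and strains, along with conserved genes and mobile elements shared between taxa.

Default Kraken has no confidence threshold, so a single matching k-mer can assign a read, and one read adds a species. If we suppose that just 0.01% of our 200 million pairs go astray, we have 20,000 assignments to scatter across the database. That can swamp a true richness of a few hundred, and Clark-S has the same weakness. Metaphlan-II instead aligns to clade-specific markers and takes a trimmed average across them, so isolated hits usually give zero. The price is missing rare and unreferenced species.

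Could depth itself be setting the count? For Metaphlan-II, we should be well into diminishing returns. For Kraken, extra reads keep adding false species as well as a few real ones, so the effect is large. Reagent contamination should be minor in such high-biomass material, but a clean blank won't validate the list, because the misassigned reads come from the stool itself.

So we should expect roughly 80 to 200 species from Metaphlan-II and thousands from Kraken, a gap of tenfold or more depending on the database. The first is a conservative inventory, while the second mostly reflects depth and database size and shouldn't be reported as this donor's richness. To bring them closer, we can apply a Kraken confidence filter, try an abundance floor around 0.01%, and require reads spread across each genome. Subsampling will then show whether the filtered count levels off.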